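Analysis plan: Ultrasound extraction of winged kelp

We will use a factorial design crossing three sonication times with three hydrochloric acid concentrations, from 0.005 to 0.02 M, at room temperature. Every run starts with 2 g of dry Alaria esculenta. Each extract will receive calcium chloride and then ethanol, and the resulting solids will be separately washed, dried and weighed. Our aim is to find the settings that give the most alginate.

The modelled response will be composition-based yield. Under these mild conditions, calcium solids can be richer in fucose than mannuronic acid and weigh several times their alginate content, so optimising weight could reward contamination.

Because calcium capture can be incomplete, both precipitates will undergo hydrolysis and anion-exchange chromatography beside an alginate recovery standard. Sugar profiles will determine their names. Each contributes a percentage yield of 100 × 0.907 × (corrected mannuronic + guluronic mass fractions) × solid mass ÷ seaweed mass. The bias is poorly characterised and may vary between settings, so every run will be assayed.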